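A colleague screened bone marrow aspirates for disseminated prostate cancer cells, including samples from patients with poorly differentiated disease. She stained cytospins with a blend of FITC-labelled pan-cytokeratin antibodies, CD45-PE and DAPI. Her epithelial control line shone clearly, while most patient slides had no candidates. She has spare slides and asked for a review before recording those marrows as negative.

Blending direct conjugates is customary, but it can leave about 90% of low-cytokeratin cells too faint to count, whatever the isoform coverage. A bright control conceals this. She should stain the spares with unconjugated mouse IgG1 cytokeratin antibodies, then boost the signal with an Alexa Fluor 488 secondary specific for IgG1. Choosing IgG2a CD45, such as 5B1, keeps leukocyte signal out of that channel. The benefit in marrow needs confirming with weakly expressing spiked cells and unspiked controls. Even then, a negative slide cannot exclude cells lacking cytokeratin.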